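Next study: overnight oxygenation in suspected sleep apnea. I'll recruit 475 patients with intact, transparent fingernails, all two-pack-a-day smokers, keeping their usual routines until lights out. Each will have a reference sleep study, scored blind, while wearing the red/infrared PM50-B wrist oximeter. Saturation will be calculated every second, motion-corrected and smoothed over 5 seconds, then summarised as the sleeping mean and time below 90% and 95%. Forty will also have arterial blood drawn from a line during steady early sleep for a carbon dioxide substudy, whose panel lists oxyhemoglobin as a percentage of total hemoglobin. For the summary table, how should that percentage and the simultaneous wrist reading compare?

The two measurements count different things. The arterial panel uses co-oximetry, which separates the hemoglobin species and reports oxyhemoglobin as a share of the total, including carboxyhemoglobin and methemoglobin. The wrist device has only two wavelengths. Carboxyhemoglobin absorbs its red light much as oxyhemoglobin does, so it is mostly counted as oxygenated.

In nonsmokers, with around 1% carboxyhemoglobin, this makes little difference. At two packs a day, however, roughly 6–10% is a reasonable evening estimate, with some patients higher. They will smoke until lights out, and the half-life on room air is about four to six hours or longer during sleep, so most will remain at the early draw. Clear nails, motion correction and smoothing cannot remove this bias.

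For example, someone with 8% carboxyhemoglobin, 0.5% methemoglobin and 4.5% deoxyhemoglobin would have 87% oxyhemoglobin while the wrist showed about 95%. Wrist-derived time below 90% and 95% will therefore understate the time that the oxyhemoglobin fraction spends below those levels.

The table should label the two quantities separately and include carboxyhemoglobin from the same panel. For a check of device agreement, I should use functional saturation, which is oxyhemoglobin divided by the sum of oxyhemoglobin and deoxyhemoglobin, and which will lie much closer to the wrist value.

The panel's oxyhemoglobin percentage should be systematically lower than the simultaneous wrist reading, by about each patient's carboxyhemoglobin level, or roughly 5–10 percentage points.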